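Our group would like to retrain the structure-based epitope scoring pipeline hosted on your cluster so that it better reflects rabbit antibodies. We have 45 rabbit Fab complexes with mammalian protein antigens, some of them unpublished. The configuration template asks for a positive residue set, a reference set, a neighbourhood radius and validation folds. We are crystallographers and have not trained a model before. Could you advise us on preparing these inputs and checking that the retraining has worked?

Your 45 complexes should support re-estimating residue propensities and a few weights. I would start as follows.

1. For the positive set, take antigen residues with any heavy atom within 4 Å of the Fab. Use one copy per complex, exclude crystal contacts and down-weight near-identical epitopes.

2. For the reference set, use the remaining modelled residues of those antigens, excluding other known epitopes. Keep buried residues in. Over whole chains, summed propensities draw much of their power from surface-versus-core composition, which a separate accessibility term does not fully replace. Calculate accessibility on the biological assembly without the Fab.

3. Start with the default radius, or about 20 Å for a distance-weighted sum. Compare 4 to 28 Å using only training data.

4. Make five folds, keeping antigens above roughly 30% sequence identity together so that homologues cannot inflate performance. Rebuild the propensities for each fold.

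To check the result, compare the original model, retrained model and accessibility alone on held-out antigens, ideally absent from the original training set. Report per-antigen AUC on all residues and on surface residues (0.5 is random, and around 0.7 is respectable) and true contacts among the top twenty. If you only need to rank exposed residues, the best reference set is less certain, so also try a surface-only one and compare on surface AUC. Success means gains across most antigen families. If results are erratic, blend the rabbit and original propensities.

Before running, view a few labelled structures to catch numbering errors, and confirm that unpublished coordinates and outputs will be in restricted directories.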